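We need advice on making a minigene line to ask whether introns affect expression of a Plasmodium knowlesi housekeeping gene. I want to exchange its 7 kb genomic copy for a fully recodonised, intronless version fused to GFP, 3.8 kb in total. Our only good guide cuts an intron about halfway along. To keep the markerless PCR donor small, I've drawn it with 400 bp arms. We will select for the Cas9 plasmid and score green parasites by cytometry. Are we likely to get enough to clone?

Probably, but spend some donor length on 800 bp arms. Your recodonised sequence offers little useful homology, so repair depends on flanks about 3.5 kb from the break. Shortening arms to 400 bp costs almost nothing next to a cut, yet can cost severalfold a few kilobases out.

The distance itself is manageable with your one guide. In this parasite the edited proportion slips gradually, probably because, without canonical end joining, most cut cells that fail to use the donor die. With the longer arms, budget for about half being edited. Evidence across loci is lacking, so check this by cytometry, and expect fewer if intron loss slows growth.

Your donor becomes 5.4 kb, within the practical PCR limit of about 6 kb. Join one arm and then the other using nested primers. Give the culture up to three weeks to recover before scoring, as free donor can produce early fluorescence. With green fraction p, take at least ln(0.05)/ln(1 − p) clones for 95% confidence of one hit. Clone promptly, and verify both junctions and loss of the native copy.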